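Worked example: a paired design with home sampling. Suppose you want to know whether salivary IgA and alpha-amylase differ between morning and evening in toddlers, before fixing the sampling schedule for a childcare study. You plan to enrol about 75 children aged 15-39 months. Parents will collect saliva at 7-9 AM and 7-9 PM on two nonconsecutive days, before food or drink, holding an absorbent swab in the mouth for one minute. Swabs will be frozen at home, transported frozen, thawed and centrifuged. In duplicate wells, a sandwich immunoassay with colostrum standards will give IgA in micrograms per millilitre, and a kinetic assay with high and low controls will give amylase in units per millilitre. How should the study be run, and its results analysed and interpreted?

Your paired design suits the question, since each child serves as their own reference. The first thing I would consider is timing relative to waking. IgA tends to be high on waking and then fall, while amylase dips shortly afterwards and climbs through the day. A two-hour window will add scatter, but is unlikely to erase the contrast with evening. Have parents record waking and collection times, and aim for a consistent interval.

Saliva volume also matters, because low flow concentrates IgA and swabs can retain protein, especially from small samples. Retention would mislead you only if it differed substantially between morning and evening, so use one synthetic infant swab validated for both analytes and weigh it before and after collection. A true flow effect would still be a valid reason to standardize sampling time. Finally, breast milk contains abundant IgA and could distort individual samples, but collection before feeding largely handles this. Specify about an hour without food, milk or toothbrushing, and record night feeds.

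Run the study as planned, with parents shown how to hold the swab, prompt freezing, a single thaw and all four samples from each child on one plate. Fit log concentrations in a mixed model with time of day and collection day as fixed effects and child as a random effect. Report evening-to-morning ratios with confidence intervals, and check whether they change with age, waking interval, sample volume or exclusion of recently breastfed children. I would expect higher IgA in the morning and higher amylase in the evening. Interpret these as differences in concentration and activity between two windows, and if they appear, fix the childcare sampling time relative to both the clock and waking. Midday values would need their own samples.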